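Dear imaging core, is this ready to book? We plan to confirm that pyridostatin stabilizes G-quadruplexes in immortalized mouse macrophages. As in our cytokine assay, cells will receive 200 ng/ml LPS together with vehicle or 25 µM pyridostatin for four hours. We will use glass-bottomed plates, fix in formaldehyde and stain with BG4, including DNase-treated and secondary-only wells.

Nonspecific staining is the usual concern with BG4, and your DNase and secondary-only wells should reveal it.

We would hold the booking because both arms contain a second active treatment. When that treatment alters the process that generates a marker, a working compound may leave no trace by fixation. Here LPS changes transcription, which exposes the single-stranded DNA that folds into quadruplexes. One unproven explanation is that trapping these structures halts transcription and so cuts off their supply. Your two arms are likely to look alike, and you would judge an active ligand inactive.

In these macrophages, LPS given with or before pyridostatin can erase the BG4 increase, even though co-treatment still suppresses cytokines. Please make vehicle against 25 µM pyridostatin, for four hours without LPS, your primary comparison. Keep the LPS wells as extras if there is room. We will measure intensity per nucleus and divide the treated mean by the vehicle mean in each of three independent experiments. Ratios consistently above one in the unstimulated pair would support stabilization.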